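Wells of hormone-deprived prostate cancer cells can glow brighter with the viability dye resazurin after anti-androgen treatment, although they contain no more cells. Each cell apparently converts more dye, so an inhibitor passes for a growth stimulant.

A fluorescent tag on an ion pump reports the protein's shape, but aluminum fluoride, added to trap one shape, strongly dims the tag, possibly by reacting with it. The mechanisms differ, yet each treatment changes the indicator in its own right.

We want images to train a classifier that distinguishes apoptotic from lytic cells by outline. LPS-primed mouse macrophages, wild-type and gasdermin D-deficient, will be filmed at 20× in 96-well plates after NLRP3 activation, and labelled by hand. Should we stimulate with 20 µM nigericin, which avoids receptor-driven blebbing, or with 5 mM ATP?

The stimulus has its own route to the indicator, so it may change the picture without changing the pathway. Outline replaces fluorescence here, and nigericin is the interfering treatment. It can swell deficient cells whose apoptotic caspases are active, probably osmotically, and the classifier would learn to call them lytic.

Choose 5 mM ATP, and check the difference on a trial plate, because findings vary among laboratories. Use NLRP3-inhibited wells to recognise blebbing that isn't death. Verify labels with a caspase-3/7 reporter and propidium iodide, imaged every few minutes. Since pyroptotic cells activate the reporter too, label a fragmenting cell apoptotic only if that signal clearly precedes propidium iodide entry.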